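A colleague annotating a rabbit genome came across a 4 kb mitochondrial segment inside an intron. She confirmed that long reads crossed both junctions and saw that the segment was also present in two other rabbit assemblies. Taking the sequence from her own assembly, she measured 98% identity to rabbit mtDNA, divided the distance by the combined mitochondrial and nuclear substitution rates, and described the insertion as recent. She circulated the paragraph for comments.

Her checks establish that the insertion exists and is correctly placed. The date, however, rests on interior bases taken from a single assembly. Abundant organelle reads can apparently displace those bases during assembly or polishing. Should the true identity be near 90%, the insertion would be around five times older than she calculated.

She already has the material for a test. She should extract the segment from the other two assemblies, confirm that they were built independently of hers, and align all three copies to the same mitogenome joined to itself. The identities should be almost equal. If hers is several points higher, she should make a fresh consensus using only raw long reads anchored in the surrounding intron, and date that. She should also inspect the site in hares and other relatives, because a nearly identical insert shared with a long-separated species needs another look.

Her figure may well survive, as most loci agree and overwriting is an inferred explanation. Matching independent sequences and empty sites in close relatives would justify "recent". Until then, the paragraph should call the identity unverified and give no date.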